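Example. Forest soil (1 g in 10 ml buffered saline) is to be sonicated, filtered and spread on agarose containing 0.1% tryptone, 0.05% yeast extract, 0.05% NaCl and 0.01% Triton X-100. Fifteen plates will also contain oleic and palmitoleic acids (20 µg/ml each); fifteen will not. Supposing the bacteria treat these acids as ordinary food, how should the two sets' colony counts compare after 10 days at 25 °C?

A colony count measures how many deposited cells can grow to visible size. Could the acids raise it simply by adding carbon to a dilute medium? The base already contains 1.5 mg/ml of tryptone and yeast extract, while the acids total 0.04 mg/ml. That adds under 3% by mass, or roughly 5% in carbon.

For this to matter, many colonies would have to stall just below visibility for lack of food. Yet a 20 ml plate holds about 30 mg of nutrients, and a small visible colony needs only micrograms, so a countable plate has plenty. Bacteria that use fatty acids as ordinary food can generally also use peptides and amino acids, so few new types would be recruited. The Triton, sonication and filtration are common to both sets.

The two sets should therefore give about the same colony counts after 10 days, with a ratio near 1 and any difference lying within ordinary plate-to-plate scatter.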